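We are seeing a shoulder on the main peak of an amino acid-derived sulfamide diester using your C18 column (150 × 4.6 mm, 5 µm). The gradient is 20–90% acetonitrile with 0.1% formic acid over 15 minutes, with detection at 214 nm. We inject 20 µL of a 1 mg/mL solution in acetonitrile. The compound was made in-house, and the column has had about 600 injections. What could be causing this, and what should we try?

The likeliest cause is injecting 20 µL of pure acetonitrile into a 20% starting mobile phase, which distorts peaks. Dilute the sample fivefold with 30% acetonitrile in water, check that it stays clear, and inject 5 µL. If the shoulder disappears, keep those conditions.

If it remains, inject a known pure standard to separate the other two possibilities:

- A symmetrical standard peak points to a diastereomer or related impurity in your sample. Try a gradient of 1% per minute around the elution point, or methanol instead. By LC-MS, an identical mass suggests a diastereomer, which may form if the synthesis involved long heating with base. To confirm, spike in a reference made with the opposite enantiomer of one amino ester.
- A distorted standard peak suggests a dirty inlet, void or poor connection. Remake the fittings, replace any guard and flush with 20 column volumes of acetonitrile. Replace the column only if the distortion persists.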